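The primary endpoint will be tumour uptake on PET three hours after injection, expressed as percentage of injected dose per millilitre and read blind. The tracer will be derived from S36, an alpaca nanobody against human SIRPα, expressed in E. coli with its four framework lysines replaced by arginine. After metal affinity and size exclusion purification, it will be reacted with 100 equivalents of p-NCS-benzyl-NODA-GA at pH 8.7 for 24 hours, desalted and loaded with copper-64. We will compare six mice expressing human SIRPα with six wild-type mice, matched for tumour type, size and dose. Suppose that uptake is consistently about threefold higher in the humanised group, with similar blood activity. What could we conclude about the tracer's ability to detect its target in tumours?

If this conclusion proved wrong, I would look first at conjugation, since removing lysines removes the usual isothiocyanate attachment sites. Could the copper be sitting loosely on the purification tag? The N-terminal amine should still be available, and 100 equivalents at pH 8.7 for 24 hours is well suited to labelling it. Moreover, released copper, leftover chelator or inactivated nanobody would behave similarly in both groups, shrinking the difference you see. An EDTA challenge and intact mass would confirm the chemistry.

The other thing your matching cannot see is a strain difference in tumour leakiness or nonspecific retention. That would have to triple uptake consistently despite matched tumours and similar blood activity. For a small, rapidly cleared nanobody at three hours, this is unlikely, although blocking with unlabelled S36 would test it directly.

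You could reasonably conclude that the tracer detects human SIRPα in tumours in vivo, most likely on infiltrating myeloid cells. Taking wild-type uptake as background, roughly two-thirds of the signal in humanised mice is target-dependent. The result also shows that useful binding survives the substitutions and labelling, though it does not establish how closely uptake tracks myeloid cell numbers.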